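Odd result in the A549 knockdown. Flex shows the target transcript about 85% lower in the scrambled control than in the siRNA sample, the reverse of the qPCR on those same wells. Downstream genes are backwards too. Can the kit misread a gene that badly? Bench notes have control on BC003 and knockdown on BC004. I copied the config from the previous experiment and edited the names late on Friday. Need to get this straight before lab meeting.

The two sample labels are almost certainly swapped, most likely in the config you edited on Friday. A probe problem would affect both samples alike and wouldn't reverse the downstream genes too. Read the other way round, you have an 85% knockdown that agrees in direction with your qPCR.

Check these in order:

- Open the config that Cell Ranger actually used, saved with the run outputs. In the [samples] section, control should have BC003 under probe_barcode_ids and knockdown should have BC004. Check the other rows and the FASTQ paths too, since those could be left over from the previous experiment.
- If that is right, check your analysis script. Names assigned by folder order, or a reversed contrast, can flip every fold change. Compare the target's counts per million directly in each sample's Cell Ranger matrix. If BC004 is the low one, the error is downstream.
- If BC003 really is the low one, the samples or probe tubes were probably switched at the bench. Look at tube labels, the strip layout and any photos, and confirm the qPCR plate map and calibrator.

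For a config error, correct the assignments and rerun cellranger multi under a new run ID, keeping the original. Nothing needs resequencing. If time is short, a simple two-way swap can be fixed in your sample metadata, because the counts for each barcode remain valid. Then regenerate the differential expression and any pathway results.

If the records don't reveal the swap, don't relabel just because the biology fits better. Rehybridize leftover fixed cells from the original tubes with fresh barcode assignments, or repeat the transfection if those tubes are in doubt.

For lab meeting, show target expression by barcode beside the qPCR, and say either that you found and corrected a labeling error or that a suspected swap is being checked. Next time, build the config from a blank template and the bench sheet, so old assignments can't carry over.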